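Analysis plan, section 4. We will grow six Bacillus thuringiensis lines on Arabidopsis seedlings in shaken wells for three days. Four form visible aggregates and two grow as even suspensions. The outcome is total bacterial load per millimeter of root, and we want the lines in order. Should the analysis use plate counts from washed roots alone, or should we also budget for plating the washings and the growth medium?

We will budget for the extra plates. Aggregating B. thuringiensis can shed most of its root biofilm during transfer and washing, so washed roots alone would probably place those four lines too low.

Every root will be photographed before lifting and after an identical, gentle wash in fresh medium. Clumps that fall during lifting will join that root's washings. Roots, washings and growth medium will be dispersed and plated separately, with microscopy to confirm that no clumps or chains remain to depress the counts.

Shed CFU will equal CFU in the washings minus carryover, which is the medium's free-cell concentration times the volume transferred with the seedling. The share lost will equal shed CFU divided by the sum of shed and root CFU.

We will rank the lines with and without the shed cells. If the aggregating lines lose a much larger share and the order changes, we will adopt root plus shed CFU per millimeter as our first attempt at a remedy. If the shares are small or similar, we will rank on washed roots.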